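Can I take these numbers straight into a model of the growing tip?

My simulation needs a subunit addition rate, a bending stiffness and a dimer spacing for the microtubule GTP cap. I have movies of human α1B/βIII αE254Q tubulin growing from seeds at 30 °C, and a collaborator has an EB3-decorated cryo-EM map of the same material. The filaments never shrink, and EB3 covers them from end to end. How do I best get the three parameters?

You need a different sample first, or you will build the mutant's quirks into your model. Glutamine is the gentlest replacement, yet pure αE254Q adds subunits over half again as fast as wild type, overnucleates and bends. Its expansion is only about 1%, whereas the best estimate for the cap is about 2%. Your map cannot expose this, because EB3 itself resets the spacing.

Copolymerize one part αE254Q with four parts αE254N at 10 µM total with 1 mM GTP. Refine the Q share between 5% and 30%, using a saturating exponential fit to locate wild-type plus-end speed. The filaments should be straight and evenly coated by EB3. Since you forced the speed to agree, trust the blend only if nucleation, persistence length and protofilament number agree as well.

Then plot speed in nm/s against concentration in µM, and multiply the slope by 13/8 to get kon. Multiply persistence length by kBT for bending stiffness. Take the spacing from an unsymmetrized map of bare, 13-protofilament microtubules. Label all three as values from a mimic.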